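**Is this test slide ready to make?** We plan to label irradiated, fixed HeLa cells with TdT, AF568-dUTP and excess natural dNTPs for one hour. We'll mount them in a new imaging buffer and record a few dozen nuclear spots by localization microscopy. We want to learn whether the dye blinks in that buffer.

**Best answer:** You have two reagents competing for one reactive site, and the unwanted one can take a large share. In guanidine synthesis, for instance, an amine added as a base captures the intermediate meant for another amine, lowering the yield.

Your recipe does lose spots, probably because TdT adds natural nucleotides faster and leaves some tails dark. That is why break counting calls for excess dye nucleotide and about 12 hours.

But dark ends matter only if the answer depends on how many ends you see. Yours depends on how the visible dyes behave. Run the one-hour reaction as planned, wash, mount in the new buffer and watch for blinking.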